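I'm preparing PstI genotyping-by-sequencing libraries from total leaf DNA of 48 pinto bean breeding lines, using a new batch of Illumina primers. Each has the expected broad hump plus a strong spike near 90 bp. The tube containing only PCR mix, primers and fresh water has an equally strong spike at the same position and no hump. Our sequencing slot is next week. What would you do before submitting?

Treat this as primer dimer. Total bean DNA can give a mitochondrial product of about this size in PstI libraries, but that product needs mitochondrial template. Your water reaction makes the spike at full strength, which points to the reagents, so keep your existing DNA extracts.

Reamplify the ligations with a hot-start polymerase, trying lower primer concentrations and another primer batch. Include water again and inspect the traces. Then pool the libraries, recover roughly 200 to 500 bp from a gel, and submit once the short material has cleared.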